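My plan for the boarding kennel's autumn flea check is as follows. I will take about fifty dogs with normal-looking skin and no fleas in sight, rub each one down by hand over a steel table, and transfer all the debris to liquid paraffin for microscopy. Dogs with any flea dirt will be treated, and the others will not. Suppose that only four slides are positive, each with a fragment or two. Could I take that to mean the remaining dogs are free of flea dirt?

You could not. In fingertip brushings from dogs like these, wet blotting paper reads positive more often than microscopy, mainly when contamination is light. Among dogs positive by either test on halved samples, paper flags about nine in ten and microscopy only about half. Your blank slides could therefore include dogs you would want to treat. The most important change is to set debris aside before any goes into paraffin.

1. Brush the whole body vigorously with your fingertips over a clean table. Remove hair and keep bloody crusts out.
2. Halve each sample, and arrange for each half to be read without knowledge of the other result.
3. Mount one half in liquid paraffin under a 22 × 22 mm coverslip and scan it at ×40.
4. Scatter the other on folded white blotting paper, 37 × 100 mm. While it is dry, view it at ×40 and mark any crusts and any dark red, comma-shaped or round particles.
5. Add three drops of sterile water and let it dry for ten minutes. Tap off the debris if needed and look for reddish halos. Follow these details before experimenting, since the difference belongs to the procedure as a whole.
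6. Compare the halos with your marks. A halo from one of the characteristic particles indicates flea dirt, one from a crust is a false positive, and one from an unmarked spot is inconclusive.
7. When only the paper is positive, examine that dog for scratched or bleeding skin.

The marking matters because more positives need not mean greater accuracy. Dissolved blood may reveal a fragment that would be overlooked in oil, but some extra halos may instead come from crusts.

Halving also lowers each test's chance of meeting a trace, so don't assume that it beats testing the whole sample one way. If your extra halos turn out to be dirt, the first thing to try is keeping both tests, since either half can be the only positive one. Treat a dog when either shows flea dirt.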